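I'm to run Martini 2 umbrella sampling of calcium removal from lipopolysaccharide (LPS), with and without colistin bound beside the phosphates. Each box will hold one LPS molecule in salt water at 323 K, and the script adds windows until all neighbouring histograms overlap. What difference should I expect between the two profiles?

Gaps in sampling are the usual worry, but the script closes those.

I am stripping out ions that can hold a structure together, and if that changes the state of the surrounding material, the profile includes the cost of the change. In Martini 2 LPS membranes, calcium depletion can freeze sugars, ions and water, and colistin brings this on sooner, possibly reversing its apparent effect. There I'd inspect density maps and phosphate fluctuations in every window.

But that freezing involves a crowded layer of headgroups. My box has a single LPS molecule, so no such layer exists.

I can read these as ordinary binding profiles. Colistin is positively charged and competes for the phosphates, so I expect a shallower calcium well. I'll check convergence, align the profiles at their unbound plateaus and compare the depths.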